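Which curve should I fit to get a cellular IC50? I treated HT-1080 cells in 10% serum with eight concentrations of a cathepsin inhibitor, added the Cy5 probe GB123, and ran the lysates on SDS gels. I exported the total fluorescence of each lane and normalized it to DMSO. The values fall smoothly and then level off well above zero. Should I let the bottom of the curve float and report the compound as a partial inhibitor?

Non-quenched Cy5 cathepsin probes label serum albumin without their warhead, and that signal survives SDS-PAGE, so your plateau may be albumin. Run the inactive amide GB125 alongside GB123. Expect a strong band near 66 kDa with both, but only a weak one with quenched GB119. Albumin persists under inhibition, making lane totals understate your compound's effect. Measure individually the bands at roughly 24–35 kDa that JPM-OEt pretreatment suppresses and GB125 does not label. Calculate inhibition as 1 − treated/DMSO for each background-subtracted band, then refit before claiming partial inhibition.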